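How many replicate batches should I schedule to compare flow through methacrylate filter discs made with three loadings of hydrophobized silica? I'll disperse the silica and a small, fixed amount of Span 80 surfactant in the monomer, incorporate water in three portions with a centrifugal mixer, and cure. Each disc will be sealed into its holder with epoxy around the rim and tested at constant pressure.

Leakage around the edge normally dominates discussions of scatter, but your epoxy seal deals with that. Before counting batches, notice that two surface-active ingredients meet each other before they meet the interface they are meant to protect. In such mixtures one can adsorb on the other and alter which liquid it prefers, so the order of addition becomes a hidden variable.

With coated hydroxyapatite in acrylate/thiol monomers, premixing surfactant can prevent a stable emulsion, probably by changing particle wettability. For silica and Span 80 that is only a suspicion, and other labs report mixed outcomes. If it applies, you could blame a silica loading for broken emulsions or erratic flow, and replication would just repeat the fault.

Schedule a pilot first. Disperse the silica alone, incorporate two water portions, add the Span 80 diluted in an equal mass of reserved monomer, and then add the last water. Shake in bursts of about 25 seconds, because a centrifugal mixer that handles surfactant emulsions may not emulsify one containing particles. Alongside, shake batches with the same dose added at the start and after all the water. Don't assume that the last is safe because it looks stable, since it can cure with closed pores. Examine fractured discs by electron microscopy, choose the order that gives both stability and connecting windows, and calculate your replicate number from the variation among independent batches made that way.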